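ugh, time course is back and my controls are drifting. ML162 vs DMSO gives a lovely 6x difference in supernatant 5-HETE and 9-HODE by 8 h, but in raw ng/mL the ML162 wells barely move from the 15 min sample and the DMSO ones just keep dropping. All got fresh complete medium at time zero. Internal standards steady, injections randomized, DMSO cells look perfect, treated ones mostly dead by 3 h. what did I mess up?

Probably nothing at the bench. It looks as though the fresh medium supplied the 5-HETE and 9-HODE, both of which occur in serum, and your healthy cells are steadily taking them up and metabolizing them. The ML162 cells die and stop clearing them, so their levels stay near the starting value. Your 6x would then reflect lost clearance, and I wouldn't describe it as release.

The quickest check is to extract some unused complete medium, ideally from the same bottle. It should be close to your 15 min samples. If it's much lower, consider an early burst from the medium change, followed by clearance in the living wells. Breakdown or sticking to plastic is less likely, since that should affect both groups.

For the repeat, sample separate wells at 0, 15 min, and 1, 2, 3 and 8 h. Include DMSO, ML162, ML162 plus 1 µM ferrostatin-1, cell-free medium, and cells killed by freeze-thawing at the start. If ML162 tracks the cell-free and freeze-thawed wells while DMSO falls, you have your explanation. Ferrostatin rescue alone won't prove production, because keeping cells alive also preserves clearance. For direct evidence, spike in deuterated 5-HETE and follow its disappearance, using a different labeled compound as the extraction standard.

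To see what ferroptosis actually produces, lower the background by washing into serum-free medium with 0.1% fatty acid-free BSA, and recheck the ML162 dose, since sensitivity can shift. Concentrate on the first 3 h and collect the cells too, cold and with BHT. Much of the oxidized lipid stays esterified, so oxidized phospholipids or hydrolyzed pellet extracts are your fallback if the supernatant stays flat.

Keep this time course, and plot both groups in ng/mL, because the ratio hides which one moved.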